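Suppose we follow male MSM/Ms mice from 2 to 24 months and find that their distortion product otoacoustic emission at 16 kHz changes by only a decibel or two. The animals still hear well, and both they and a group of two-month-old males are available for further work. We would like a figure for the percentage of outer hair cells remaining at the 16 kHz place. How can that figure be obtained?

Begin with what reaches the microphone. The emission sums activity along a stretch of cochlea, so we can write schematically

P = |Σ n(x) a(x)|,

where n(x) is the number of outer hair cells at place x and a(x) is their average contribution, including phase.

We want n at one place, but P supplies one number for many unknowns. An unchanged P therefore does not imply an unchanged n. Indeed, these mice can retain nearly youthful amplitudes with roughly half to three quarters of the local cells lost. The equation does not tell us why. Survivors might sustain the signal, or more basal cells might provide it.

Since we cannot solve for n, we must observe it. Fix the recorded cochleae, label them with anti-myosin VI and phalloidin, and count outer hair cells over 100 μm at 2.0 mm from the apex, nominally the 16 kHz place. Starting numbers differ between strains, so the reference must come from the young MSM/Ms males:

Survival (%) = 100 × old count / mean young count at the same place.

Report this ratio as survival, even if it is low while the emission is steady.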